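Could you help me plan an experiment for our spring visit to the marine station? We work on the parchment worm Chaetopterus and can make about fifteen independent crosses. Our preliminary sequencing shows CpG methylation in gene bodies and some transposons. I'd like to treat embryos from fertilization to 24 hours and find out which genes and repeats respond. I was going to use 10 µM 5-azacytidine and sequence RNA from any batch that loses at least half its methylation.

I would drop the halving requirement and leave the drug undecided until you have run a pilot. Cytidine analogs behave inconsistently even among annelids. In *Owenia* embryos, your proposed treatment ruins development with no detectable demethylation, decitabine prevents cleavage, and zebularine gives a loss of just a few percent.

1. Divide at least three crosses among several inhibitors and matched solvent controls. Include zebularine at 10, 25, 50 and 100 µM, and GSK-3484862 at around 5 µM. This non-nucleoside compound is effective and well tolerated in *Nematostella*, though it remains unproven in annelids.

2. Score first cleavage, gastrulation, survival, size, gut and apical organ, plus ciliary bands and chaetae when controls have them. Keep arrested or disorganized embryos separate from patterned but immature larvae.

3. Measure methylation, however dramatic the defects look. Use shallow enzymatic methyl sequencing with conversion controls, and calculate methylated CpG calls over all CpG calls. Subtract each treated value from its sibling control for absolute loss, and divide that by the control for relative loss. Report both.

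4. Pick the lowest dose that lowers methylation reproducibly while sparing gastrulation and the body plan. A small loss in somewhat stunted larvae is acceptable.

5. For 80% power, plan on 8(s/d)² + 2 crosses, where d is the expected loss and s is the standard deviation of paired differences. If twelve crosses remain, s can be only slightly larger than d.

6. Verify the global loss again in the main experiment. Analogs cause scattered loss, so you may find no significant differentially methylated regions even when treatment works.

7. Ask whether responding loci were methylated in controls. If they weren't, suspect indirect or off-target effects. Count intergenic transposons separately from copies that could reflect host gene transcription.

A drug that demethylates can still be toxic, so seek independent evidence, such as disrupting DNMT1, before concluding that methylation loss caused the expression changes.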